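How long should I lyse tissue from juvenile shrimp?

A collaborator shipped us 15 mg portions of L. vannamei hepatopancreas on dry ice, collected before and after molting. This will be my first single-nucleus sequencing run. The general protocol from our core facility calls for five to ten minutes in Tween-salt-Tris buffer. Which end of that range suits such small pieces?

Skip the lysis period and use no Tween at all. Thawing this tissue in buffer is enough to liberate the nuclei, and detergent can then wreck them.

Place each portion, still frozen, in 1 mL of cold detergent-free salt-Tris buffer. Snip it for 60 seconds, then pipette for 30 seconds with a P1000 and 30 with a P200. Clear the debris through a 40 µm strainer followed by a 20 µm one before washing. Those times are starting values, so confirm on a stained spare sample that the nuclear outlines are unbroken.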